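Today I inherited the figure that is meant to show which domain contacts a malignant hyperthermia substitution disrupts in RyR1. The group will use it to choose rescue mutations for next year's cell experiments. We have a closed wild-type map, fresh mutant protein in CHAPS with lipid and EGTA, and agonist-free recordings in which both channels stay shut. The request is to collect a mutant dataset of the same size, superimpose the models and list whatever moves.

I should compare closed with closed and open with open, and plan the collection around the chance that closed mutant particles will be rare. This preparation can itself activate a sensitized receptor while leaving wild type shut. A simple overlay could then show mostly ordinary gating motion, and we would spend a year rescuing the wrong contacts.

First, I will get bilayer recordings of both proteins in 2 mM ATP at 40 nM free calcium. Our existing traces are too quiet to separate them. A much stronger mutant response means I should allow for mostly open particles.

Second, I will remake wild type alongside the mutant, keeping detergent, buffer, grid support and processing identical.

Third, I will classify pilots, naming states from the inner helices and gate radius. A halfway cytosolic conformation could conceal an open pore.

Fourth, I will budget N/(p × f) micrographs, where N is the particle target, p is the usable yield per micrograph and f is the fraction in the rarest state I need. If I wanted 60,000 particles at 30 per micrograph and a tenth were closed, that would mean 20,000 micrographs, plus a margin because the mutant may resolve less well.

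Fifth, if either sample lacks a state, I will try calcium-free calmodulin in both and repeat the pilots. It can bring out both states, although it need not shift the two proteins in the same direction. I must warn the group that a usable closed class may never emerge.

Sixth, I will make the overlays within each state, looking hardest at the closed pair, where the largest differences may lie.

Finally, I will check that open fractions and stimulated activity rank alike, and keep physiological open probabilities out of the legend. Not every disease mutant behaves this way, and detergent's role is inferred, so my controls get the last word.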